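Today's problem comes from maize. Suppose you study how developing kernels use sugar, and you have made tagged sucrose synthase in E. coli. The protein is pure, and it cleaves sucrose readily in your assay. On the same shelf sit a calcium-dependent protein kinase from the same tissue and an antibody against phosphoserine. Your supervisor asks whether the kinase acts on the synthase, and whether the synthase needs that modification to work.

Take the phosphate off first, put it back with your kinase, and compare both states with the protein you purified. Why remove something you never added? Your synthase was made in a living cell with its own Ser/Thr kinases. If they reached it first, your kinase will look feeble, and the activity you call basal may already depend on phosphate. We have only narrow evidence for this and no idea of its frequency, so let the comparison tell you about your protein.

Here are your starting conditions. Dialyze into 20 mM MOPS pH 7.5 with 1 mM DTT, using 1,000 volumes and adding salt if the protein needs it. Keep a portion untouched. Give another portion lambda phosphatase, in its own buffer plus 1 mM MnCl₂, for two hours at 30°C. Use enough that adding more no longer weakens the blot signal, because everything else rests on this baseline. Take a mock tube through the whole procedure without phosphatase.

Now get rid of the phosphatase, or it will fight your kinase. Either repurify, or put orthovanadate in every tube once you know your enzymes tolerate it.

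Then rephosphorylate for an hour at 30°C in 50 mM HEPES pH 7.9, 1 mM DTT and 0.2 mM ATP. The default metal is 10 mM MnCl₂, but give this kinase the magnesium and calcium it prefers. Run a catalytically dead kinase in parallel.

Blot all four states, namely untouched, mock, dephosphorylated and rephosphorylated. Express phosphoserine signal relative to tag signal, and measure sucrose cleavage with equal protein.

What might you see? If both go down and come back, phosphate probably helps the enzyme, and the return tells you that you did not simply ruin it. If cleavage persists with the phosphate verifiably gone, this assay does not need it. If the signal will not budge, question the antibody or the accessibility of the sites. Before you say "required," identify the sites by mass spectrometry and mutate them. What happens in a kernel is a further experiment.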